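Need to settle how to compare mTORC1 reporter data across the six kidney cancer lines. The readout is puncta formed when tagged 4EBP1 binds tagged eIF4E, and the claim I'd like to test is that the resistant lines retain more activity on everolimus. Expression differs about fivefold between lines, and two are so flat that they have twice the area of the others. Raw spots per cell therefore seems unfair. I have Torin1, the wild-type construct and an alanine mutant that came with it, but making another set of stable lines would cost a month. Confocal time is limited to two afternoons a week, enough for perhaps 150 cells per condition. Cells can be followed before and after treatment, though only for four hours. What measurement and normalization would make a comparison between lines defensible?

Measure the fraction of each cell's background-subtracted fluorescence in puncta, then normalize to that cell's own Torin1 response. This handles area and reduces expression bias without new lines.

Image at baseline, after two hours of everolimus (20 to 100 nM), and two hours after adding 250 nM Torin1, checking that responses plateau. They may well need longer, in which case treat parallel wells for about 12 hours and use well averages. Retained activity is (Torin1 minus everolimus) divided by (Torin1 minus baseline).

Compare overlapping brightness ranges, since clustering depends on concentration, and report how many cells barely respond to Torin1. The alanine mutant only needs to confirm that each line can form puncta. If it is T37A/T46A/S65A/T70A, check it with and without Torin1, since in some systems it still needs mTORC1 inhibition to cluster fully. Spread your 150 cells over three days, treating days as replicates.

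Everolimus spares much 4EBP1 phosphorylation even in sensitive cells, so pilot one sensitive and one resistant line first, with phospho-S6K and phospho-4EBP1 blots alongside.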